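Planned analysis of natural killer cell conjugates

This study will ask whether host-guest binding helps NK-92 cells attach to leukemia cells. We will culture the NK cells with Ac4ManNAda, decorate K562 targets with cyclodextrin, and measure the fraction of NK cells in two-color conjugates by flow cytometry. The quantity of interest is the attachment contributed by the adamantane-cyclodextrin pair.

An unlabeled reference could mislead, because Ac4ManNAda alone (400 µM, 48 h) activates RAW 264.7 macrophages. That may or may not extend to NK cells. We will therefore compare activation markers and attachment to unmodified targets after label, solvent, amantadine or ManNAc treatment. One labeled batch will then meet unmodified, cyclodextrin-decorated and amantadine-blocked decorated targets. If labeling changes neither markers nor background attachment, confounding is probably minor and the target comparison will proceed. Otherwise, we will count only blockable attachment above that of labeled cells with unmodified targets.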